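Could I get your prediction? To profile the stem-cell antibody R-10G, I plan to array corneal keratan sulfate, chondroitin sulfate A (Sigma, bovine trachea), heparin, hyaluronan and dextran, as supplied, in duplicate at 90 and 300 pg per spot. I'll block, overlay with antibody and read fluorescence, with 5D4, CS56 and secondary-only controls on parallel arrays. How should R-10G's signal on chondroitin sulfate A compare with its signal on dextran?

Let's follow the material from the cow to the spot. R-10G recognises lightly sulfated keratan sulfate, so we wouldn't expect it to bind either pure chondroitin sulfate A or dextran. But tracheal chondroitin sulfate comes mainly from aggrecan, which carries keratan sulfate on the same core protein. Proteolysis releases both, sometimes still joined by a peptide, and both are polyanions that tend to travel together through precipitation and ion exchange. Used as supplied, our preparation probably contains some keratan sulfate. Bacterial dextran has no such source.

Is there enough to see? If we assume roughly 1 to 10% contamination, a 300 pg spot holds 3 to 30 pg, against 90 pg in our lower corneal spot. Only some of that carries the lightly sulfated epitope, but the same is true of the corneal standard, and repeating chains allow tight bivalent binding. That is plausibly within reach of fluorescence detection.

Next we block and wash, and unmodified polysaccharides are retained unevenly. Peptide-bearing chains tend to stick better on surfaces such as nitrocellulose, so washing could enrich the contaminant, while dextran could be blank partly because it has left. CS56 confirms that chondroitin sulfate stayed, but says nothing about purity, and the secondary-only array won't flag real R-10G binding. A 5D4 signal on that spot would expose keratan sulfate, although a negative wouldn't exclude the less sulfated form.

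So I predict that R-10G will give a higher signal on chondroitin sulfate A than on dextran, clearest at 300 pg and probably below corneal keratan sulfate, with the size depending on the lot. We should read that as contaminating keratan sulfate before suspecting cross-reactivity. To confirm it, we can print mock-treated and keratanase II or endo-β-galactosidase digested samples side by side. The R-10G signal should fall while CS56 binding remains.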